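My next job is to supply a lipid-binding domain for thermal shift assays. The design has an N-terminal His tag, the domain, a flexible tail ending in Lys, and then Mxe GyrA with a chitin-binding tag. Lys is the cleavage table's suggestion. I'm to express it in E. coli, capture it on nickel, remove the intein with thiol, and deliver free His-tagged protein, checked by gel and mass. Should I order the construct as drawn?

Lys on a flexible tail ahead of this intein makes me pause, because such junctions often lose about half to cleavage in the cell. That comes from one protein's linkers, and it varies between labs. If I needed a thioester, I'd check my own construct alongside other sites and a Gly version, since fragment released early would be useless for ligation.

But nothing is being ligated here, and the capture tag is on the domain itself. A molecule that cleaves in the cell still binds nickel, and it is already the free protein I've been asked for. Early cleavage just does part of my work. I only need the remaining fusion to release with thiol, and the table is a reasonable guide to that.

So I'll collect both forms on nickel, treat the eluate with thiol, and pass it over chitin to remove the intein and any uncleaved fusion. Then I'll exchange the buffer and confirm the free domain by gel and mass. I'm ordering the Lys construct as drawn.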